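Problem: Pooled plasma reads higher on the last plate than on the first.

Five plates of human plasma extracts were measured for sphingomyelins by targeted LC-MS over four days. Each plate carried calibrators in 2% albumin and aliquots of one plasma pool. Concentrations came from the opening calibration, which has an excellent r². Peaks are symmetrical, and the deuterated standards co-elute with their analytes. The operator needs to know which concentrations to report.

The analyte/internal-standard area ratio, R, can drift even with a co-eluting deuterated analogue, particularly for sphingolipids. If the calibration slope rises 20%, the opening curve reports about 20% too much, whatever its r².

Fit each plate's calibrators separately as R = a + bC, where C is concentration, weighting by 1/C. Recalculate every injection as C = (R − a)/b using the acceptable curve nearest in time. The cause of such drift is unsettled, so plot slopes and pool results against time. The corrected pool should show no trend or steps.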